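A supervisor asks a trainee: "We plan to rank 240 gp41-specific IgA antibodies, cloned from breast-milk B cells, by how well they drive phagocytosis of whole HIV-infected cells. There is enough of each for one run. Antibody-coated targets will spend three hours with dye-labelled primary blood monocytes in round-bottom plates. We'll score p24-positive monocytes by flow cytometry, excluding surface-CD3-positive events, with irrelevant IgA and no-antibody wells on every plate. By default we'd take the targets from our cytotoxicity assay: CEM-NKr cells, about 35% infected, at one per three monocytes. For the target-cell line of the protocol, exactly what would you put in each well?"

The ranking depends on a p24-positive, surface-CD3-negative monocyte being one that has swallowed an infected cell, so the targets must make that inference safe.

Abundance is not the obstacle. With 35% infected at one target per three monocytes, at most about 12% of monocytes could each take up a whole infected cell. That is modest but measurable if enough events are collected. New infection of monocytes is negligible in three hours, and the control wells cover antibody-independent uptake. Shed gp120 on bystanders matters little for gp41 antibodies.

The cell line is more troubling. A cytotoxicity target only has to be killed, whereas this one has to fit inside a monocyte. CEM lymphoblasts are about as large as the monocytes themselves, which favours attachment and nibbling over engulfment, although labs' results on their uptake are mixed. CEM lines also, from recollection, carry little or variable surface CD3, so an attached target could pass the exclusion gate. Antibodies that merely tether cells would then rank highly, and irrelevant IgA would not reveal the error because it tethers nothing. Primary CD4 T cells are generally smaller, even after activation, and reliably express CD3, which addresses both problems.

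Monocytes could also acquire p24 from antibody-coated virions or fragments. Washing removes most free virus, but budding continues, so whole-cell uptake needs its own marker. A cytoplasmic target dye supplies one, since an engulfed cell delivers far more of it than a fragment does.

The default therefore carries a substantial risk of spending the antibodies on a ranking of adhesion and debris uptake. Each well should receive 50,000 activated primary CD4 T cells from one batch, about 35% or more infected, viable, labelled with a distinct cytoplasmic dye, washed and antibody-coated, together with 150,000 labelled monocytes. Scored events should also carry a whole cell's worth of target dye. Before any of the 240 is used, a run with a plentiful positive-control IgA should confirm by imaging that this gate contains engulfed cells.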